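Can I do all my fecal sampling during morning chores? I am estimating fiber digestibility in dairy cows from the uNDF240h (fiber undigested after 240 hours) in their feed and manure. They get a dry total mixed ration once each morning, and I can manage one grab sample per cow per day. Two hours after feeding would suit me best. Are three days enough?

Three days is fine, but move the collection to about 8 hours after feeding. Fecal uNDF240h tends to sit at its low 0–4 hours after feed delivery and near its high at 12 hours, and calculated fiber digestibility follows it. Your schedule would probably read a point or more too low, however many days you repeated it. If you can ever manage two samples, average hours 12 and 24. The evidence is slim, so compare your chosen hour with round-the-clock composites from a few cows, and shift it if it consistently misses in one direction.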